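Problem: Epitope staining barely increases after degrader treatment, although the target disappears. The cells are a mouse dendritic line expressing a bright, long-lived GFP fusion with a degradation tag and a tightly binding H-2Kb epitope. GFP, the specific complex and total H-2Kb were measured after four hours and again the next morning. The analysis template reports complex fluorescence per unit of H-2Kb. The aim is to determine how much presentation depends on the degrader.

The usual analysis divides by total H-2Kb, which fails if the treatment raises that denominator. Peptide availability can restrict surface class I, so rapid breakdown of a plentiful antigen may add H-2Kb molecules. The ratio then understates induction by the total's fold increase.

1. Remove the normalization. Subtract the complex-stain fluorescence of antigen-free cells, then calculate 100 × (1 − untreated/treated) for the degrader-dependent percentage.
2. Plot total H-2Kb separately, without requiring it to remain constant.
3. Add an H-2Db-specific antibody, and give degrader and vehicle to parental cells and cells with untagged antigen. An increase restricted to H-2Kb in the degradable line supports peptide supply. An increase in parental cells points to an antigen-independent drug effect. If both allotypes increase only in expressing cells, look for other epitopes or effects of target loss.
4. Sample from 30 minutes onward. Presentation can peak near two hours and fade as the antigen runs out.

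The rise in total is documented in just one macrophage line. Your totals may stay flat, particularly if peptide supply is already saturating.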